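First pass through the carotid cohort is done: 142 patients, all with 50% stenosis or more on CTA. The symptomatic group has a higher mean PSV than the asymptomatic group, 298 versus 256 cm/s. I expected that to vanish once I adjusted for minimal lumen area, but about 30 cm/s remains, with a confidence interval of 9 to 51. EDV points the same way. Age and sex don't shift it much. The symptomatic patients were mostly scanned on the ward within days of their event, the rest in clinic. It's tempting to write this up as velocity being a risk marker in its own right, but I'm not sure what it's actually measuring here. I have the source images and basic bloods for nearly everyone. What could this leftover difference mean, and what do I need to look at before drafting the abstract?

The leftover most likely reflects imperfectly measured narrowing, longer lesions or higher flow in the ward patients. I would check these in order:

1. Area error leaves part of the anatomical difference unadjusted, and a straight-line fit adds to that. Refit log PSV against log area, examine near-occlusions separately, and remeasure areas blinded to symptoms, with a second reader on about 30 to estimate reliability.
2. From about 7 mm upwards, longer lesions can give higher velocities at the same area. Measure total lesion length on CTA, compare the groups, and try adjusting for length divided by area. The effect may not hold everywhere, so check that PSV rises with length at a given area within each group. Record eccentricity and ulceration too, since velocity could also be a proxy for these.
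3. Anaemia, fever and acute changes in blood pressure can raise velocity. Add haemoglobin, heart rate and pressure from near the scan date. If the gap also appears in the common carotid or disappears with the ICA/CCA ratio, suspect a systemic cause.
4. Ward scans may involve different machines, operators or angles. Compare stored images, and look at symptomatic patients scanned in clinic or rescanned later before surgery.
5. Contralateral disease and poor collaterals push more flow through the same opening. Score both on CTA.

Watch how the estimate and its interval move with each addition, rather than whether significance survives. If setting and symptoms barely overlap, adjustment cannot separate them. Even if the gap persists, write that PSV was "associated with recent symptoms after adjustment for lumen area and lesion length". Calling it a risk marker requires velocities measured before the event.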